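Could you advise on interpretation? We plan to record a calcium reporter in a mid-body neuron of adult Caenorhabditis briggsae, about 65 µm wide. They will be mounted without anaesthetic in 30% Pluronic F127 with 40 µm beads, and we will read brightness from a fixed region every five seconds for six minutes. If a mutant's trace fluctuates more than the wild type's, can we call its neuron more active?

Your measurement relies on one narrow gap keeping the specimen in place. Movement near a boundary can change far more than a small dimensional difference suggests. In simulations of shaken flasks, a kink that shifts the wall by under a millimetre can lower the liquid crest by many millimetres, probably by disturbing the flow across it.

Your sensitive boundary is the coverslip. If it sits slightly too high, the neuron could slide in and out of the measured region, and a restless mutant would appear to have a busier neuron.

I wouldn't draw that conclusion yet. Adult C. elegans in this gel can travel roughly 120 µm per five seconds uncompressed, and still about 24 µm with your spacers. They slow to 1–2 µm when flattened to half their diameter or a little less, which they tolerate for ten minutes. Labs report mixed results even there, so for your species this is a suspicion. Pilot 30 µm beads alongside the 40 µm ones, track a mid-body landmark in both genotypes, and compare recovery with unmounted controls. Then register the remaining motion before measuring brightness.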